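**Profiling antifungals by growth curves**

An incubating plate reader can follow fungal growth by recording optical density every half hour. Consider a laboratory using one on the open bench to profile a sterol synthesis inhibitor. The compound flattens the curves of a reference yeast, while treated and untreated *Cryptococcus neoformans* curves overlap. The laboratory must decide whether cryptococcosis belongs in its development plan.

Record the curves under 5% CO2 as well as air before excluding this organism. A bench reader exposes cells to less than a hundredth of the CO2 present in tissue. Because the gas alters cryptococcal membranes and can increase susceptibility to membrane-directed drugs, even very precise curves in air may conceal useful activity.

Prepare two matching dilution series from a single suspension in RPMI 1640 with 165 mM MOPS at pH 7, leaving out fatty acid sources such as serum. Replace airtight optical film with a gas-permeable seal. Run both at 35°C for 72 hours, using a gas control module for the CO2 plate. Without a module, use two incubators and take periodic readings.

Compare each curve with the untreated curve from the same atmosphere, since CO2 itself slows some isolates. Verify the final pH, and identify by eye the lowest concentration preventing growth. Pursue the species when that concentration in CO2 is close to the reference yeast's.

The effect is documented for few compounds, and inhibition in culture does not establish efficacy in infection.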